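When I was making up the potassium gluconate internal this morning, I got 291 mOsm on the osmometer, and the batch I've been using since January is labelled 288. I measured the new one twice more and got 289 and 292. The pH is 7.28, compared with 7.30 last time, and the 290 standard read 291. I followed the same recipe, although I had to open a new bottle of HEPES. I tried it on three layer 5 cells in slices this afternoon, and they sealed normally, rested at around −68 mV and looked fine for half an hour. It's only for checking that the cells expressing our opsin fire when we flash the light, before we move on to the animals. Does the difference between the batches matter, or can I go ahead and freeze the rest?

Go ahead and freeze it. Your three readings average about 291 mOsm, and the 3 mOsm difference from the old batch is the same as the spread between your own repeats. The standard read correctly, and 0.02 pH units is within ordinary meter variation. Nothing suggests a problem with the new HEPES, and three healthy cells for half an hour is all the testing you need for checking that light makes them fire.

Keep it on ice while you divide it into single-day aliquots, then store them tightly capped at −20 °C, or at −80 °C if you want any ATP and GTP to last many months. On the day, thaw one, mix it well because solutes separate during freezing, and pass it through a 0.2 µm filter.

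For the opsin check, try a few flashes while still cell-attached, which shows whether the cell fires before the internal has had any influence.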